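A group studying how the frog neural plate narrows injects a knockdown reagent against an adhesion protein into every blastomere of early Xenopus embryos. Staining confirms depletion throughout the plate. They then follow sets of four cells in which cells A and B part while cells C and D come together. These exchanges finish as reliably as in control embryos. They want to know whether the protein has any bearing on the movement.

Consider a simplified model in which exchange is favored by F = M + (N − O). Here N and O are the protein's adhesive contributions to the new and old junctions, and M collects all other influences.

If N and O both equal a, then F = M. Depletion everywhere makes both zero, and again F = M. No sample size can therefore reveal a.

Depleting only C and D instead gives F = M − a, which may stall exchange. Depleting only A and B gives F = M + a. Averaging these cases can hide the effect again. Outer contacts also pull on the group, so surrounding cells need their own category.

The procedure follows from this. Inject the reagent with a tracer into a few later blastomeres. Classify quartets by depletion in one or both of A and B, of C and D, or of their flanking neighbors. After controls finish, compute failed quartets divided by scored quartets per class, and compare with undepleted quartets in the same embryos and uniformly depleted ones.

The model is an inference. Excess failures in mixed classes show that imposed differences matter, without establishing that natural differences drive narrowing.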